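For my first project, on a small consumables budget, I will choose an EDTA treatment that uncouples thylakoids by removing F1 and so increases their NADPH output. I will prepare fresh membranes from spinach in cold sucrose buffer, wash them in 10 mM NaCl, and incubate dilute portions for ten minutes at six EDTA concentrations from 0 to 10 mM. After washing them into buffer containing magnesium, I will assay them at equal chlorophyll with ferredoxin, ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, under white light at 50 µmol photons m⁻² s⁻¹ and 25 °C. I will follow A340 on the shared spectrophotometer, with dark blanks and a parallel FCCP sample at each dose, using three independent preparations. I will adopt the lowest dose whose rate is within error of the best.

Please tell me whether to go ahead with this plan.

In modest light, the rate can depend on photon capture as well as on the proton gradient, so it is worth asking whether EDTA removes anything besides F1 that the assay needs. Losing antennae could hide the gain from uncoupling. Your membranes are from spinach, however, whose light-harvesting complexes are embedded in the membrane and will not wash off with a chelator. EDTA can unstack the membranes and washing can remove ferredoxin and its reductase, but you restore magnesium and supply both proteins.

The parallel FCCP samples cover the remaining doubts. At zero EDTA they show how much stimulation is available under your own lamp. At higher doses, a closing gap indicates uncoupling, while a falling FCCP rate points to damage. Dark blanks account for drift, and three independent preparations give you an estimate of scatter.

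Go ahead as planned, and adopt the lowest dose within error of the best, reading each rate beside its FCCP partner.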